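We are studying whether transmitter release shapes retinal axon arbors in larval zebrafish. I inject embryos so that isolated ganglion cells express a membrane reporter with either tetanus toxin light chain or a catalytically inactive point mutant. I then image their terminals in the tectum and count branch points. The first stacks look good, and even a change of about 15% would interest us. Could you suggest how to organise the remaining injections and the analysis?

For an effect that small, you need a third set of embryos expressing the membrane reporter alone. If your mutant affects arbors even slightly, comparing only the two light chains could conceal part of the change you want to detect.

The concern comes from the fly control IMPTNT-V, which can shift branching and may not be completely inactive. That evidence is sparse and does not show that your fish construct behaves likewise. The added group lets you check.

1. Divide each clutch among reporter alone, reporter with mutant, and reporter with active light chain. Match the promoter, total DNA and imaging age. If microscope hours run short, sacrifice extra regions and keep all three groups.

2. Trace one isolated terminal arbor per larva from coded images. Confirm similar brightness, because faint branches are easily missed. Analyse any retinal dendrite counts separately.

3. Estimate the three group means, accounting for clutch. With confidence intervals, report active minus reporter for the total change, mutant minus reporter for the control's own effect, and active minus mutant for the additional effect of the active protein.

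4. Examine mutant minus reporter first. Decide beforehand what shift you could tolerate, and regard the mutant as neutral only if the whole interval fits within that limit. A shift of 5% of baseline in the same direction would hide a third of your 15% target.

5. If the mutant falls between the other groups, active minus mutant may underestimate the effect. If both light chains move equally, you cannot yet distinguish residual activity from a nonspecific effect of expression.

6. Repeat with Kir2.1 before attributing any change to reduced neural activity, because interfering with vesicle traffic could impair axon growth directly.

Do not borrow a correction factor from flies. Use the shift you measure in these larvae.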